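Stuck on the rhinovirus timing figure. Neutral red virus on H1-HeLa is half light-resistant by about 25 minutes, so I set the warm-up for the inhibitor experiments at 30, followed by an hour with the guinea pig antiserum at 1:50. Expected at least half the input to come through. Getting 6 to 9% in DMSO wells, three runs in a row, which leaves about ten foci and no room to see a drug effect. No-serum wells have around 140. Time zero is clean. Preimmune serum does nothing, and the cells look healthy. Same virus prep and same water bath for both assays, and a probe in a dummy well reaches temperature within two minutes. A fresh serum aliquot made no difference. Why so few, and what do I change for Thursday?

My best bet is that 30 minutes is too early for this serum, because I took the timing from a different assay. Light resistance reports separation of RNA from the dye, whereas the serum asks whether infection can still be blocked from outside. Uptake physically comes first, but antibody escape can still lag well behind genome release, possibly because concentrated antibody hinders entry already under way. That explanation is uncertain, and the lag depends on the virus, cells and antibody, so I need a curve with this serum to know whether it applies here.

Another possibility is leftover antibody suppressing the spread that makes a focus visible. An hour at 1:50 is a heavy dose, and a clean time zero and inactive preimmune serum don't exclude this.

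The two assays are also only comparable if binding, washing and readout match, and if the neutral red curve was normalized to unilluminated wells. If I normalized to its own plateau, half could be a small share of input. The no-serum wells also keep accumulating entry from surface virus long after 30 minutes, which enlarges the denominator.

Before Thursday I'll run a drug-free pilot with serum added at 0, 30, 60, 90, 120, 180 and 240 minutes, at 1:50, 1:200 and 1:800, comparing my usual wash with four washes. Alongside it I'll run neutral red virus with light at the same times, keeping everything else dark. If counts climb toward 140 regardless of washing, 30 minutes is just too early. I'll use the time that gives half the no-serum count, about 70 foci, and keep that dilution, exposure time and temperature fixed. If the late wells are still low and recover with dilution or washing, that points to carryover, and I'll use the weakest serum that keeps time zero clean, with its own half-time.

If there's no time for a pilot, Thursday gets 60, 120 and 180 minute warm-ups and four washes, at both the usual input and three times that, with no-serum wells for each treatment (diluted at the higher input) and a fresh time zero control. I'm aiming for 50 to 100 foci in DMSO, and I'll compare drugs at the time nearest half-escape. The fallback is to stop with light, which already works, or to count single infected cells at about eight hours, before spread matters.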